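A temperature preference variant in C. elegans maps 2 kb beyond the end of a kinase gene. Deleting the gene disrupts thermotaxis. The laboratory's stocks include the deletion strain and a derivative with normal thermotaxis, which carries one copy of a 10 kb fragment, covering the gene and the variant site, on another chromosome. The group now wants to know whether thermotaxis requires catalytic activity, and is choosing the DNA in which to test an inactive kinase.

The design follows from what each observation can establish.

1. Rescue requires every element needed for adequate expression in the relevant cells.
2. Mapping detects an element only when the parental strains differ there, so shared elements go unseen at any distance.
3. A mapped interval therefore sets no outer boundary on a rescuing construct. With only an outside variant to go on, one would begin with overlapping fosmids extending far on both sides, and then trim.
4. Successful rescue does set a boundary. Here, 10 kb restores thermotaxis from a single copy, away from its native neighbors. No distant element essential for this phenotype is missing.

The ordinary compact construct is therefore the right choice. Make the inactivating substitution in the 10 kb fragment and insert one copy at the same site in the deletion background. Assay independent lines alongside the intact insertion and the deletion alone. If the altered protein is present at normal levels but fails to restore thermotaxis, that supports a requirement for catalytic activity.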